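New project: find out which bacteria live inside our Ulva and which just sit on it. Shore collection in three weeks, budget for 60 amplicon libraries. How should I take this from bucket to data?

I'd compare paired surface and interior fractions from 12 thalli. A swab, treated tissue and untreated tissue from each makes 36 libraries. Add 12 post-treatment swabs, four seawater filters, six blanks and two mocks to reach 60.

Use the next three weeks to pilot surface removal, because Ulva is only two cells thick and bleach quickly reaches the interior. Try brief sonication followed by 0.1 to 1% hypochlorite for 30 to 60 seconds, a thiosulfate quench and three rinses. Choose the mildest treatment that clears the surface under SYBR staining. If all damage the cells, try proteinase K with detergent.

On shore, bag thalli separately, keep them cool and process within hours. Rinse in sterile seawater, swab a fixed area, cut matching pieces and freeze at minus 80 °C. Fix a spare untreated piece in 4% paraformaldehyde.

Extract about 50 mg with a bead-beating kit. Amplify with 799F/1193R to limit chloroplast reads, checking this in the pilot, and sequence at 2 × 250 bp, aiming for 50,000 reads each. Use DADA2, remove organelle reads, screen against blanks and compare fractions within each thallus.

Taxa that persist in treated tissue but are scarce on post-treatment swabs are your interior candidates. Residents can also drop after bleaching, possibly through damage to internal DNA or loss of an extracellular stage, so include depleted taxa from intracellular groups such as chlamydiae. Confirm candidates by FISH and confocal imaging of the fixed pieces. Until imaged, report depleted taxa as closely associated, location unresolved, giving their untreated and treated percentages.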